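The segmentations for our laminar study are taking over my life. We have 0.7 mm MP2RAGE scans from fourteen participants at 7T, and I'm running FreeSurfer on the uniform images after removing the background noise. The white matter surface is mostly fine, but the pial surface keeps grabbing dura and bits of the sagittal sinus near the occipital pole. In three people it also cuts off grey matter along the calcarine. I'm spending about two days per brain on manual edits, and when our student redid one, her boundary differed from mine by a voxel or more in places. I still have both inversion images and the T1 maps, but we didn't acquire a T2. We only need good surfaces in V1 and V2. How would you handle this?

I'd stop editing whole brains, improve the input, and correct only the parts of V1 and V2 you'll analyse. Try this on one typical brain and one calcarine failure first:

- Bias-correct the second inversion, segment it in SPM, and use that to mask the uniform image before FreeSurfer. The presurfer scripts package this workflow.
- Remove remaining dura and sinus using the second inversion and T1 map together, since either alone can be ambiguous. Segmentator helps here.
- Rerun recon-all with -hires to retain your 0.7 mm resolution.
- In the three calcarine cases, overlay brainmask.mgz on the original image. If cortex is missing, loosen the mask or denoising. If it's intact, check for missed thin white matter and repair wm.mgz. Heavily myelinated V1 can also be bright enough to confuse the surface placement.

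Then outline V1 and V2 from retinotopy or the Benson atlas, add a margin, and edit only there. If the surfaces still misbehave, upsample that region to about 0.35 mm, correct the grey matter ribbon in ITK-SNAP and compute equivolume depths in LayNii. I'd go straight to that if you don't need meshes.

A voxel is about a third of V1's thickness, so your disagreement matters. Agree on boundary rules and fixed display contrast, both segment the same patch in three brains, and exclude stretches beside the sinus that remain ambiguous.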